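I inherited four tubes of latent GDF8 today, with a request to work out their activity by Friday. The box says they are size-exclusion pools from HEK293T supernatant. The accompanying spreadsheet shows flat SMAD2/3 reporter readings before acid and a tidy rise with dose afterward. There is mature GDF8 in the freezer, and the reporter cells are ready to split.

Ordinarily I would interpolate the acidified readings, but that also counts any host protein that acid switches on, which would produce an equally tidy spreadsheet. I'll run non-saturating dilutions with and without 100 nM GASP1, checking that this selective blocker silences mature GDF8. I'll convert both readings to concentrations, subtract blocked from unblocked, and multiply by the dilution. That difference is what I report. The remainder should resemble empty-vector medium purified and acidified identically. I also want blockable signal without acid, from reporter cells expressing the activating protease TLL2.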